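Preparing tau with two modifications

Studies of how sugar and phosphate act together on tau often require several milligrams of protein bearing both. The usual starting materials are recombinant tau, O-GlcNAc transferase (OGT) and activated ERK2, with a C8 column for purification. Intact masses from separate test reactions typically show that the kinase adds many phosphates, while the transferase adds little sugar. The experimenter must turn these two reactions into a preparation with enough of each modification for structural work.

These masses arise because OGT leaves much of its substrate unmodified. High occupancy therefore depends on sorting molecules after the reaction. Reversed-phase C8 chromatography enriches glycosylated tau while it is unphosphorylated, but gives no detectable enrichment once even a few phosphates are present. The many phosphoforms probably obscure the sugar's small retention shift.

Begin with three days of glycosylation. Heat and centrifuge the mixture, then collect narrow C8 fractions over a shallow acetonitrile gradient. For each fraction, divide the mass gain over unmodified tau by 203 Da to obtain the mean GlcNAc count. Save the richest fractions, and desalt, reglycosylate and refractionate the others. Only then treat the combined, desalted pool with ERK2, keeping all the product. Expect to recover about a third of the protein, with around two sugars per molecule.

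Starting with the kinase improves glycosylation only about 1.4-fold and forfeits enrichment, whereas the sugar barely changes ERK2's total phosphate addition. The net advantage is not well quantified, so compare both orders on a small scale if the margin matters.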